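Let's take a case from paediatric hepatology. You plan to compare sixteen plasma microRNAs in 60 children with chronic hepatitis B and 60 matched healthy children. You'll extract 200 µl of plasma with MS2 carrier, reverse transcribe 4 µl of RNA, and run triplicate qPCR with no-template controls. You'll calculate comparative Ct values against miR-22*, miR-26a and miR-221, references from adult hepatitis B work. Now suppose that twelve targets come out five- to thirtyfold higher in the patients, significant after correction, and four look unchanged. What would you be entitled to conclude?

My first thought is about the references, since stability in adults does not guarantee stability in children. Could they have created the increases? They would have to be collectively about fivefold lower in patients to explain even the smallest one. That would lift every target together, so the four apparently unchanged ones would need to have fallen by a matching amount. I find that unlikely. Liver release of miR-22* is more plausible, but it would understate the increases, and its influence is diluted by the other two references. Raw Ct values by group would show either shift.

I also wonder about extraction recovery or inhibition with so little RNA. The carrier helps recovery, and shared losses largely cancel on normalisation. A remaining error of a cycle or so would not erase differences of about 2.3 to 4.9 cycles.

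I would conclude that these twelve microRNAs really are more abundant in the plasma of children with chronic hepatitis B, by roughly the measured amounts relative to the references, and that the other four show no detectable difference. This establishes an association with infection, while their tissue source, causal role and specificity against other liver diseases remain open.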